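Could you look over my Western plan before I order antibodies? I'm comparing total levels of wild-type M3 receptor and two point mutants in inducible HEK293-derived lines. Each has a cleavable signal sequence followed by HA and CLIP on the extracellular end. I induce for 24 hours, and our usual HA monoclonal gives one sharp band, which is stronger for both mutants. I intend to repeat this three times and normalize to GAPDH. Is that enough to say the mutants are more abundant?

Order an anti-SNAP antiserum that cross-reacts with CLIP, and base your comparison on the sum of the mature and immature bands it detects. An HA tag in this position can go undetected on mature, N-glycosylated receptor even after denaturation, and that form may be most of what you have. Your mutants could look stronger simply because they mature poorly.

For each line, prepare uninduced cells, induced cells, and cells induced in the continuous presence of about 6 µM tunicamycin. Include the parental line too. Heat the lysates in reducing sample buffer at 60–65 °C, without boiling, and run duplicate blots, one per antibody.

On the anti-SNAP membrane, disregard bands shared with the parental line. Identify mature receptor as the slower band that tunicamycin replaces with a faster, unglycosylated one. Subtract background and report (mature + immature) / GAPDH. Also report mature / (mature + immature), which will reveal a processing difference.

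This problem isn't established for every construct or HA clone. Your duplicate blot is the check, and you can keep your monoclonal if it reproduces the anti-SNAP pattern.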